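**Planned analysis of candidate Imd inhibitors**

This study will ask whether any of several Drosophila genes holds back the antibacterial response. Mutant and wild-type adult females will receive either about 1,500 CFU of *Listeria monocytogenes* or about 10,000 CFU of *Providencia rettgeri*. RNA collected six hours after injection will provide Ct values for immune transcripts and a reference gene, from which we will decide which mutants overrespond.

Our primary outcome will be *Attacin D* (*AttD*) expression relative to infected wild type. In both infections, *AttD* rises further when Pirk or Pickle is lost, while Diptericins do not. An analysis resting on Diptericins would wrongly reject such regulators.

Every batch will contain wild type, the candidates and a *pirk* mutant, each with unchallenged controls. We will assay *AttD*, *DiptA* and *DiptB* from one cDNA preparation per sample. We will normalize to the reference gene and calculate 2^(−ΔΔCt), with infected wild type as the calibrator. Statistical comparisons will use ΔCt values from independent replicates, separately for each bacterium, with correction for the number of candidates.

Because results differ between labs, we will first check that *AttD* in the infected *pirk* mutant exceeds the calibrator. Diptericins will be retained as additional outcomes if they also detect this control. Should no transcript detect it, we will revise the dose, time or transcript before declaring any candidate negative. Once the control passes, every candidate with raised *AttD* will proceed to a rescue test, even if its Diptericins are unchanged.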